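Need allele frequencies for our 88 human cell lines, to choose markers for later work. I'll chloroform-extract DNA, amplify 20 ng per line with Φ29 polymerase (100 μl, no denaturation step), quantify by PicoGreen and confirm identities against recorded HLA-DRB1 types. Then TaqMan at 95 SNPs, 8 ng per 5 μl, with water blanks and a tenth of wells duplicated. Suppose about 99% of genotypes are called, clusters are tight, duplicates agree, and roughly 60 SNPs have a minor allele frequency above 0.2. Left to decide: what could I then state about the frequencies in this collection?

Every genotype will be read from Φ29 product, so the frequencies depend on amplification preserving both alleles. The figure that matters is the input. At roughly 6.5 pg per diploid genome, 20 ng is about 3,000 genomes, giving a heterozygote about 3,000 starting copies of each allele. Random allele dropout is a problem with a handful of cells or badly degraded DNA, and it averages out over thousands of templates. Skipping denaturation is fine, since random primers still gain access and Φ29 displaces strands as it goes.

Miscopying is smaller still. The enzyme proofreads, making roughly one error per hundred thousand to million bases or fewer, and an error at a SNP would affect only a tiny share of the molecules that TaqMan reads. Some regions amplify better than others, but that generally affects both alleles together.

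The supposed results fit this. Widespread allelic imbalance would smear heterozygotes towards the homozygote clusters and increase failed calls. Tight clusters with 99% called argue against it, while matching duplicates show that the typing is repeatable and the HLA-DRB1 checks support the identities.

I can therefore report the calculated frequencies as accurate descriptions of these 88 lines. For each SNP, I'll add twice the number of minor-allele homozygotes to the number of heterozygotes and divide by twice the number of lines called. That is 176 alleles with complete data, so one miscalled allele would shift a frequency by only about 0.006. Missing calls average about one line per SNP, enough to move it by roughly 0.01 at most.

About 60 of the 95 SNPs, or 63%, have a minor allele frequency above 0.2 in this collection. I'll tabulate each frequency with its number of calls and choose the markers from those 60.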